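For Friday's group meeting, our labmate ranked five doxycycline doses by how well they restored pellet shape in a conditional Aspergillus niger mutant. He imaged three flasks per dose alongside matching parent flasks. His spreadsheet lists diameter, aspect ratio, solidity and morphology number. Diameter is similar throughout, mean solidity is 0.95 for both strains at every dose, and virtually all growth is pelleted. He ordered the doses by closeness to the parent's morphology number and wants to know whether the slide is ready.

Look first at whether solidity changes with dose, because that decides whether the score can be read at face value. Here it stays at 0.95 in both strains, and his ranking is sound.

For roughly elliptical pellets, morphology number is close to (solidity/aspect ratio)^1.5. It understates rescue when normal hyphae reappear on parts of the surface, making the outline ragged and pulling solidity down while aspect ratio is also falling. With solidity constant, nothing offsets a gain in roundness, so a score nearer the parent's means a shape nearer the parent's. The score also ignores size and dispersed growth, but neither differs among these cultures.

He should keep the analysis and finish it in the ordinary way. That means averaging the score within each flask, subtracting the parent mean from the mutant mean at each dose, and putting the smallest absolute difference first. Intervals should come from the three flasks per group, and adjacent doses that cannot be distinguished should be shown as tied. With those intervals drawn, the slide is ready.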